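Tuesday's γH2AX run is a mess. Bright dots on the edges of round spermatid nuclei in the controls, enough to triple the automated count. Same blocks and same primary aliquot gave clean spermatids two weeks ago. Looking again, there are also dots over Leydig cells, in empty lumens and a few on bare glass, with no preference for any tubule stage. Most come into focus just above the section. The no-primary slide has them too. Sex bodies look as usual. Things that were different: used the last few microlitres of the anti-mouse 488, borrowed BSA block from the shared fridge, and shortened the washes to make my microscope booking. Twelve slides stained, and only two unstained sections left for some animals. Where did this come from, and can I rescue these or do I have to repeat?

Your best bet is aggregated secondary from the bottom of that tube. Dots on bare glass, above the section and without primary aren't γH2AX. Particles or growth in the borrowed BSA come second, and short washes would worsen either.

There's a good chance of rescue, so save your unstained sections for now.

1. Soak the coverslip off one slide in PBS, wash three times for 15 minutes in PBS with 0.1% Tween 20, rocking gently, and remount. If it clears, treat all twelve alike, though aggregates often stay stuck.
2. If dots remain, take confocal stacks and count only foci inside the DAPI volume, without projecting. Apply the same rule blind to every slide, and check that controls match the earlier clean run analysed the same way.
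3. If controls remain high, repeat for spermatid counts. Use fresh secondary, spun at over 10,000 g for ten minutes and pipetted from the top, with fresh filtered block and full washes.

Before repeating, prove the new reagents on spare tissue with a no-primary control. A second no-primary section using the borrowed BSA will show whether that contributed. Then stain one section per animal, keeping the other in reserve, and check whether the blocks can be recut.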